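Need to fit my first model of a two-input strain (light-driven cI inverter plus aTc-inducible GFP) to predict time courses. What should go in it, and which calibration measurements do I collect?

Start with three differential equations, for cI, immature GFP and fluorescent GFP. Make cI production a Hill function of light, and GFP production a Hill function of aTc, multiplied by cI repression if both control that promoter. Otherwise, give the inverter its own reporter equations. Include leak, maturation, dilution at the measured growth rate and degradation of any tagged protein.

Collect eight-point dose responses for light and aTc (0 to 100 ng/mL), then on and off steps for each, sampling every 10 to 20 minutes in exponential phase. Record OD, irradiance and autofluorescence, and measure maturation after blocking translation with chloramphenicol.

Even without a designed cI site, GFP may drop when cI is high (inverter output off), so vary light at fixed aTc. If it drops, but not in an inverter-free control, add a cI-dependent suppression term.

Fix growth and maturation, scale cI to its maximum, and fit the rest, holding back one two-input time course for validation. Blue light degrades aTc, so also test pre-illuminated medium.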